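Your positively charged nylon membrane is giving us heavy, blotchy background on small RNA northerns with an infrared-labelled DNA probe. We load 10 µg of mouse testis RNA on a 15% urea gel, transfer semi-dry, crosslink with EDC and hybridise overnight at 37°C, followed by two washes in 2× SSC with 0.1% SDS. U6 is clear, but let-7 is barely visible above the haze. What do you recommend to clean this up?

Blotchy haze most often comes from probe sticking to a poorly blocked or partly dried membrane. Prehybridise for at least an hour in a warm, fully dissolved buffer rich in SDS, such as Church buffer or ULTRAhyb-Oligo. Spin the probe and dilute it in buffer to about 1 nM before adding it. Keep the membrane wet, and follow your washes with two 15 minute washes in 1× SSC with 0.1% SDS at 37°C.

The other likely sources are nylon's own fluorescence, which is stronger at 700 nm, and contamination from loading dyes, ink or trays used for Coomassie. Use an 800 nm probe, keep tracking dyes out of sample lanes, and clean the trays, forceps and scanner glass.

To tell these apart, scan three wet offcuts: one untreated, one treated with EDC, and one taken through EDC and hybridisation. If only the last is bright, work on blocking and washing. If haze appears after EDC, make it fresh and rinse thoroughly in water afterwards. If the untreated piece is blotchy, send us the scan and lot number.

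Should background persist, try neutral nylon, the usual choice for EDC crosslinking. U6 is abundant enough to look good on a poor blot, so probe let-7 first, and increase loading to 20 to 30 µg if it remains faint.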